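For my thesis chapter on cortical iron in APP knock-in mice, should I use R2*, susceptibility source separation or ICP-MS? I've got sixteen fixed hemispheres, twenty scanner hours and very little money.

I'd use R2* on all sixteen, then ICP-MS on dissected cortex. R2* shows the distribution but also responds to myelin and plaques, while ICP-MS measures iron itself and is usually affordable at a university core.

Wash the hemispheres in PBS for a week, then budget four hours for piloting and four hours per batch of four, mixing genotypes. Start with a 3D multi-echo gradient echo at 100 to 150 µm, with eight echoes spanning 3 to 30 ms.

Save the phase so you can try source separation later, though it's too assumption-dependent in fixed tissue to carry the chapter. With DECOMPOSE, voxels too coarse to resolve plaques can inflate the paramagnetic component and mimic extra iron, so use one voxel size throughout and check any increase against ICP-MS.

Match fixation times because formalin can leach iron, dissect with ceramic tools, and reserve a slice for Perls and amyloid staining. If you only need total cortical iron, ICP-MS alone will do.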